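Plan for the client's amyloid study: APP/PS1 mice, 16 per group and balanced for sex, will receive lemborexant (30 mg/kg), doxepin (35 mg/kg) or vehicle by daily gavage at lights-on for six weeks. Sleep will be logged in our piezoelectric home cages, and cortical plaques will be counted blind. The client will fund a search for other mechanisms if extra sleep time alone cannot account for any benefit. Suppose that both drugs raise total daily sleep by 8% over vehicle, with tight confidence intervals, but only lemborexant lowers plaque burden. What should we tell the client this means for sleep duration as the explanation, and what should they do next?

We would be tempted to say that equal sleep with unequal plaques rules out duration. Blind counting and balanced sexes remove two easy objections, and vehicle gavage controls for handling. Plaque burden is variable, so we would need lemborexant to differ directly from doxepin, but sixteen per group makes a substantial difference detectable. Let us grant that it does.

What we have really taken on trust is that both groups slept more. Piezoelectric cages infer sleep from stillness and regular breathing, which works well in untreated mice. At 35 mg/kg, however, doxepin is far from a selective antihistamine, and its adrenergic and muscarinic actions could alter movement and breathing. A sedated mouse lying awake might be scored as asleep. Tight confidence intervals would not protect us, because the error would repeat in every animal.

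Could that error be large enough? Against roughly eleven hours of daily sleep, 8% is about fifty minutes, which a few hours of partial sedation could easily supply. Lemborexant could be misclassified too, and we have no reason to expect equal errors from such different drugs. If only lemborexant added much real sleep, duration would explain the plaques perfectly well.

Differences in sleep stage or timing, or an offsetting harm from doxepin, also remain possible. Those become worth pursuing once we know that the durations match, and more piezo recording cannot tell us that.

We should tell the client that sleep duration has not been ruled out. Before funding the mechanism search, they should measure 24-hour sleep by EEG/EMG in a satellite APP/PS1 cohort on the same three regimens, early and late in dosing. Scoring sedation as sleep is an unproven risk, but we are confident it could be large enough to change the conclusion.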